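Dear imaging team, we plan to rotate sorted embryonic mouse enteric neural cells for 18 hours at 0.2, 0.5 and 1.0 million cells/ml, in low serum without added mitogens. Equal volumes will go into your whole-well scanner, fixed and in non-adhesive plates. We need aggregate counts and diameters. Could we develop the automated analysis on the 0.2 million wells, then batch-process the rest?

Continued growth while plates wait in the queue won't matter, since your samples will be fixed. Our concern is carrying a size filter from one starting concentration to another. Objects assembled from a common pool need not stay the same size as that pool becomes richer. If many more begin forming and they rarely coalesce, they can finish smaller.

Your cells are that pool, and a filter trained on sparse wells could reject real aggregates in the dense ones as debris. You would undercount them and overestimate their mean diameter, perhaps concluding that size is constant because the software removed the evidence against it.

Our reason for suspecting this comes from quail enteric cells. Their aggregates restrict their own growth, yet diameter is stable only from around 0.17 to 0.5 million cells/ml and drops at higher densities, so counts should outpace input. The mechanism is conjectural, and mouse cells may differ, especially if they divide or their aggregates fuse freely.

Please send pilot wells at both 0.2 and 1.0 million first. We will start at 20× phase contrast, set detection on the smallest aggregates, and check both extremes by eye. We can then fix the inclusion rules, with a separate tally for small or loose clusters, and tile whole wells for counts. Repeating this with independent preparations should establish whether mouse aggregates shrink too.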